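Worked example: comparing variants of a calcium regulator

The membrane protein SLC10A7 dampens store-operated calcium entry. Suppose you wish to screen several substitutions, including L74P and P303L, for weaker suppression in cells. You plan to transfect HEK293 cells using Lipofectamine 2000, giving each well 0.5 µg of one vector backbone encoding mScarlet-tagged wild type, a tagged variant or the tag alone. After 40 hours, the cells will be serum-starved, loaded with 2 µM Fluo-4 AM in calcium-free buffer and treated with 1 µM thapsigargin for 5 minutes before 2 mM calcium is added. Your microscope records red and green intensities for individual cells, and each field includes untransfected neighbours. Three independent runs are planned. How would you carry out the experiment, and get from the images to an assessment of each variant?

Thapsigargin empties the stores in calcium-free buffer, so the rise after calcium is restored reports store-operated entry. Functional SLC10A7 should reduce that rise, and an impaired variant should reduce it less.

The main risk is mistaking low expression for weak activity, since equal DNA does not guarantee equal protein. Red intensity allows comparison at matched expression, although a mislocalized protein can still fluoresce. Differences in dye loading are a smaller concern, largely removed by baseline normalization and neighbouring cells. Red signal leaking into the green channel should be slight with suitable filters, and transfected wells without Fluo-4 will show its size.

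In practice, include every construct in each run, keeping starvation, loading times and imaging settings constant. After loading and washing, take a red image and record green fluorescence through a baseline period, the five minutes of thapsigargin and several minutes after calcium addition, avoiding detector saturation. Outline cells, subtract background and classify them using a red threshold set on untransfected wells. Divide each trace by its pre-thapsigargin baseline, then measure the peak increase and initial slope from just before calcium addition. Express each red cell's response relative to the median of its untransfected neighbours, and compare constructs over a shared range of red intensity, giving one summary per construct per run.

Tag alone should give a ratio near one and wild type a clearly lower ratio. A variant matching wild type retains suppression, one matching tag alone has lost it, and one consistently between them is partly impaired. Any variant too dim to match should be reported as poorly expressed, with its activity unresolved.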